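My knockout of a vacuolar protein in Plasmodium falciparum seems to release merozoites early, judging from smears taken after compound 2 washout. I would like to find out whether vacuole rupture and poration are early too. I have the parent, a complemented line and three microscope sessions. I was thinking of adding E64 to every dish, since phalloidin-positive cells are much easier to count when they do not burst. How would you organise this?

Time all three lines without E64, and give the drug its own dishes. It can push vacuole rupture and poration to about twice their normal time after washout. If your protein acts through a cysteine protease, E64 could also remove the very head start you want to measure.

In each session, give every line the same 4–6 hour hold in 1 µM compound 2, staggering the starts. Wash into 37°C phalloidin medium and begin imaging within about 4.5 minutes, sooner if possible. Let the first movies run to 30 minutes and base later windows on them. Use rapid frames, and where dye entry is missed, let host rupture stand as its upper bound. Log cells that have already burst as rupturing at or before the first frame, since omitting them would make the knockout look slower. Report the fraction that never bursts.

The delay has not been consistent across labs, and the case for hidden phenotypes is slim. Check by calculating knockout minus parent for vacuole rupture, with and without E64, in each independent session.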